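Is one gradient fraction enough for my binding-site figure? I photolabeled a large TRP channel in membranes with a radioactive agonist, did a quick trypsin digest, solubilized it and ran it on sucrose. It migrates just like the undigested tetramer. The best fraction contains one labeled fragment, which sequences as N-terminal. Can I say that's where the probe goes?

Not yet. Clipped channels can shed a heavily labeled piece in detergent with almost no change in migration, so check whether yours did. Run all fractions and the pellet on gels, comparing samples labeled with and without excess cold agonist. Identify every competed band by sequencing or mass spectrometry, especially near the top, where channel fragments can mingle with labeled contaminants. Also label and digest purified channel and load it directly. Additional labeled bands suggest shedding, though purification can change the pattern. Meanwhile, your claim covers only label retained in that fraction.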